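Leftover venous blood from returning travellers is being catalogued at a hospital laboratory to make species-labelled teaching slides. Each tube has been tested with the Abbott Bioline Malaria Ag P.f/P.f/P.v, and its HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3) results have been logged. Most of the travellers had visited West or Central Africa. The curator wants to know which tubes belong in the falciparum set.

Filing every T2-positive tube under falciparum could teach students to call malariae and ovale by the wrong name. To see why, count the routes to T2 alone.

Let F, M and O be the numbers of detectable single-species falciparum, malariae and ovale infections. Falciparum normally triggers T1, so only a fraction d shows T2 alone, contributing dF tubes. Malariae and ovale make no HRP2, but their pLDH can bind at T2. If fractions m and o do so, they contribute mM + oO tubes. The falciparum share of this pattern is therefore

dF / (dF + mM + oO).

Both m and o appear to be high, very roughly 0.8. Suppose F is 200, d is 0.02, and M and O total 45. The share is then 4 / (4 + 36), or one tenth.

Even a tentative falciparum label would usually be wrong. Mark these tubes "malaria positive, species unresolved" until four-species PCR or expert microscopy identifies them.

Evidence for the rates is sparse and conflicts between laboratories, so estimate m and o from your own PCR-typed tubes.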